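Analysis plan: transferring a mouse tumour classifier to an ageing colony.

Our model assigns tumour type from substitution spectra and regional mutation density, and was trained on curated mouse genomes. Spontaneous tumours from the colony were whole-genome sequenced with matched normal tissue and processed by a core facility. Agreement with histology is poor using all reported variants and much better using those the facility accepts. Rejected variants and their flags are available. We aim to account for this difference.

The usual approach is to tighten general quality cutoffs gradually and attribute the improvement to less background noise. This removes many kinds of error together, so it can conceal that one context-specific artefact causes most of the loss. Because each false call has both a class and a position, that one artefact could corrupt both of our model's inputs. We will test for it first.

Some animals will be reserved for confirmation. For the rest, we will establish accuracy with all variants and with accepted variants, leaving the model untouched and averaging over any random subsampling.

Next, we will construct 96-class trinucleotide profiles of rejected, accepted and training variants for each histological type. We will order the classes by their excess and shortlist those raised across unrelated types. Their wider sequence surroundings will be inspected, with particular attention to runs of a single base.

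The central test will delete one shortlisted class at a time while retaining every other rejected variant. Flags or repeat context will restrict deletion to likely false calls. After rescoring, the fraction explained will be (accuracy after deletion − accuracy with all variants) / (accuracy with accepted variants − accuracy with all variants).

We will then repeat the best deletion in the reserved animals. As a control, we will delete an equal number of rejected variants drawn from other classes. Should no class dominate, we will combine deletions progressively.

One class could close something like four-fifths of the gap, but this expectation rests on little evidence and may not hold in mice. Leakage of inherited strain variants, for example, would span many classes. Our measured fraction will determine the conclusion.

Final tumour assignments will use the complete filter set, since one deletion is unlikely to restore everything and a different architecture may suffer similarly. Residual disagreement will be examined separately for differences in calling or colony biology.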